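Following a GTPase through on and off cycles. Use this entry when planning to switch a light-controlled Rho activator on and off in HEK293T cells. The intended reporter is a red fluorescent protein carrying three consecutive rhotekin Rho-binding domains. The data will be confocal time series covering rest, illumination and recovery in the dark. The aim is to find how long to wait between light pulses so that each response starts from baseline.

1. Use the reporter as designed. Membrane binding before stimulation is a problem for back-to-back WASp CRIB domains in HeLa cells with a recruitable Cdc42 activator, where one CRIB on dimericTomato is the better choice. This reporter is built from rhotekin, whose three-copy form relocates reversibly in HEK293T cells. That is exactly what a recovery measurement requires.

2. Include a plasma membrane marker that can be imaged without triggering the activator. Rho can make cells contract, and those that change shape must be excluded.

3. Record a resting baseline, apply one pulse, and keep imaging through recovery. The baseline supplies the reference for every later frame.

4. Subtract background and calculate 100 × (1 − after/before) for the cytosol at each time point. Uncorrected background would make the response look too small.

5. Follow unstimulated cells with the same imaging settings, so that bleaching is not mistaken for incomplete recovery.

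6. Find when depletion returns to the unstimulated level, and set the interval between pulses a little longer than that.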